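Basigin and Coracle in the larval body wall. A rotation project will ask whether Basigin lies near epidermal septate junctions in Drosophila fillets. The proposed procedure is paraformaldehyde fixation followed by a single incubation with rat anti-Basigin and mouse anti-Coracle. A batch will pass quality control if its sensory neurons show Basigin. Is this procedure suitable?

The two primaries must go on separately, with anti-Basigin ahead of fixation. Otherwise the epidermis can appear negative in a batch whose neurons pass inspection.

1. Incubate freshly dissected, unfixed fillets in rat anti-Basigin at 1:100 for 15 minutes at room temperature. This is the step that reveals the epidermal pattern. Omit detergent so membranes stay intact.
2. Rinse in PBS three times, 3 minutes apart, to remove free antibody.
3. Fix at once in 4% paraformaldehyde for 18 minutes at room temperature to preserve the tissue.
4. Permeabilize with Tween-20, taking 0.3% as a first guess. Its reported advantage over Triton X-100 is unconfirmed, and it will not by itself rescue fillets that were fixed first.
5. Add anti-Coracle now, because its target is intracellular, and follow with secondaries.
6. Examine epidermal borders and dendrite segments overlapping Coracle, where signal is expected. Specificity has not been settled, so epidermal knockdown is a useful check.

Judge each batch by its live-stained epidermis against a no-primary control, and drop the neuronal pass criterion.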